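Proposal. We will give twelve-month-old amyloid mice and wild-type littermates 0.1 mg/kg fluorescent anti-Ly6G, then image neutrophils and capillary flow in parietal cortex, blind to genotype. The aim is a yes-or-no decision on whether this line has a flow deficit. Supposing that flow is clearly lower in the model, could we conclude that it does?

Review. I paused over the label, because probes that bind living machinery can change its performance. The actin marker Lifeact can partly correct a yeast mutant's shape, probably by altering actin dynamics. Likewise, this small antibody dose can raise flow in amyloid mice but not wild-types, probably by weakening neutrophil adhesion. Published results are mixed, so anyone quoting a deficit's size should check against pre-injection flow.

Your question, however, is only whether a deficit exists. Partial rescue would narrow the gap, and cannot explain finding one. Proceed as written. If flow is clearly lower, conclude that the line has a deficit, and describe the measurements as made after labelling.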